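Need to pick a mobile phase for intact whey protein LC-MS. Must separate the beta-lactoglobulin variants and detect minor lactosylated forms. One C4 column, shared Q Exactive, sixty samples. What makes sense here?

I'd use 0.1% LC-MS grade difluoroacetic acid (DFA) in both water and acetonitrile. It gives much of the peak sharpness that TFA would bring to the beta-lactoglobulin variants, with less suppression of the minor lactosylated forms. Drop to 0.05% if those forms are faint and you can spare some separation. Check with the instrument's owner first, although DFA generally washes out more easily than TFA.

For a 2.1 mm C4, start at 0.25 mL/min and 60 °C if the column allows. Divert the first two minutes to waste at 10% B to remove lactose and salts, step to 30%, and run to 50% over 20 minutes before washing at 90% and re-equilibrating. Then flatten the gradient to about 0.5% per minute around beta-lactoglobulin. Load roughly 0.2 to 1 µg, since overloading quickly merges the variants.

Scan about m/z 800 to 3000 with 3 to 5 microscans and modest in-source CID, around 10 to 20 eV. A resolution of 17,500 is enough for average masses, while 140,000 will resolve isotopes. Expect variant B near 18,277 Da and A near 18,363 Da, with 324 Da added per lactose. Lactosylated forms usually elute with or just ahead of their parents, so integrate across the whole peak. Any +96 satellites are DFA adducts. If they get in the way, try All Ion Fragmentation at its lowest energy, since the collision cell may shed them better than in-source CID does. Compare it on and off to check that it helps and that the lactosylated forms survive.

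Choose 0.1% formic acid instead if distinguishing the variants by mass is enough, or if fluorinated acids aren't allowed. It gives the best signal, and the 86 Da difference is easy to see even when the peaks overlap. If you need baseline separation for UV quantitation and DFA falls short, use 0.1% TFA on a separate LC-UV system, and keep formic acid for the MS.

Before committing all sixty, test an A/B standard and your least lactosylated sample. Then randomise the order, with a pooled QC and a blank every ten injections or so. Keep the samples cold and avoid heating them during preparation, because residual lactose can create the very modification you're measuring.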